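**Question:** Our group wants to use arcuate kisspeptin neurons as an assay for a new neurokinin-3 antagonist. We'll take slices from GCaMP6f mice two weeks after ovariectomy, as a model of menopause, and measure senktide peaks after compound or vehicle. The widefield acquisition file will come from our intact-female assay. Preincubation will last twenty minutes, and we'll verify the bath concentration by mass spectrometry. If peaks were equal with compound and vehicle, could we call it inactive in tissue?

**Best answer:** Ordinarily one would ask whether the compound had been lost on the tubing, but your bath measurement covers that. The less visible step is moving an established assay into animals in another physiological state while keeping its settings. A reporter's resting output can change with that state. If it climbs far enough, both a full response and a partly inhibited one exceed what the detector can register, and they receive the same number.

Having ovariectomized tissue in both arms doesn't protect you, because the mismatch is between that tissue and the acquisition file. Your compound could remove a large part of the calcium response while the remainder still filled the camera's range. You would see equal peaks and abandon a working antagonist.

Ovariectomy can raise resting GCaMP6f fluorescence in these cells severalfold, with no obvious gain in indicator protein, and it strengthens their senktide response too. The exact factor is uncertain, so don't just divide the lamp power by a guess. Pilot intact and ovariectomized slices with vehicle plus your highest senktide dose, using the intact ones as a reference for how the assay normally sits in the camera's range. At unchanged exposure and gain, reduce the illumination for ovariectomized slices until the 90th percentile of baseline pixels lies below roughly 30% of that range, and further if peaks still clip. Measure that power and use it for both compound and vehicle. Accept equal peaks as evidence of inactivity only when the raw images show room above them.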